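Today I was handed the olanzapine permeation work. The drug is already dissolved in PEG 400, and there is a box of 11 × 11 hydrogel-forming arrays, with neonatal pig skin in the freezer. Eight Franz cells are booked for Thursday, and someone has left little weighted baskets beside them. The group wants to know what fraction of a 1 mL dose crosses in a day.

What will make these needles swell? PEG 400 will hardly do so, which leaves water from the skin. My first job is therefore to keep them inserted. The baskets would let solution through, but they sit loose, and an array could slip out while still dry. I would get a zero that says nothing about olanzapine.

I want the cell clamp to do the holding. I'll attach the skin beneath a 0.5 mm steel ring, leaving room for expansion, and press the array in for 30 seconds over dental wax. A rigid perforated steel disc goes on next, followed by the donor chamber. Once that stack is clamped to the receiver, I'll add the dose and seal it.

I also need controls without needles, enough receiver co-solvent for sink conditions, and a first sample by 15 minutes.

The ring thickness has little evidence behind it, so I'll try it with our backing beforehand. Afterwards I'll look for swollen, embedded needles and a complete methylene blue pattern. Dry needles above a mere imprint would mean my mounting failed.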